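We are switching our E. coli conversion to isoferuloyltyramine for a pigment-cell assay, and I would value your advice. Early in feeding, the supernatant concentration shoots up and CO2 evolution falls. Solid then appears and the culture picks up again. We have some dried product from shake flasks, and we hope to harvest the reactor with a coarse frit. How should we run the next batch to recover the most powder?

A quick reading would label the spike a fault and prescribe seeding. With the related feruloyltyramine, seeds suppress the spike but can clog the filter, without preventing the respiration dip or improving titer.

Keep your dried product out and let precipitation start spontaneously. Continue feeding if respiration rebounds within about five hours, but slow down if it stays low early and substrate accumulates. Vacuum-filter through a 16–40 µm frit on harvest day.

Your compound can filter well unseeded, but evidence is sparse and some relatives clog regardless, so check filtration time and recovery on a fresh sample.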